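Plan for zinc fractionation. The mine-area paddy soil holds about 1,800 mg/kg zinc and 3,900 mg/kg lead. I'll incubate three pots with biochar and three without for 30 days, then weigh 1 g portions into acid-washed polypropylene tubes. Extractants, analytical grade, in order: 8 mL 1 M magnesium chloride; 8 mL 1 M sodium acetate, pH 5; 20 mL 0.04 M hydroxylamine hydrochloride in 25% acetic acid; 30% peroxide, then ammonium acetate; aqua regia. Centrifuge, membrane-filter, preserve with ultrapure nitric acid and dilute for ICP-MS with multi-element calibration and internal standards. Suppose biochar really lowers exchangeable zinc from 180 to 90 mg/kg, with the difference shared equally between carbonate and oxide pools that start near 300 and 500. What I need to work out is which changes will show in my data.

Converted to extract concentrations, exchangeable zinc falls from 22.5 to about 11 mg/L, carbonate zinc rises from 37.5 to 43 mg/L, and oxide zinc rises from 25 to about 27 mg/L. All remain easily measurable after the hundredfold or greater dilution needed for the salts.

Extractant capacity is ample. The first step supplies 8 mmol of magnesium against about 3 µmol of exchangeable zinc and at most 19 µmol of lead. The acetate buffer likewise holds millimoles of acid against, roughly, tenths of a millimole of biochar alkalinity at most.

Background deserves a closer look, because analytical-grade magnesium chloride contains trace zinc, and magnesium-argon ions overlap zinc-64 and zinc-66. Together these might contribute roughly 0.1 to 2 mg/L in the original extract, well below 11 mg/L and equal in both treatments. An extractant blank and comparison with zinc-68 will cover this.

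The tighter limit is the size of each gain relative to its pool. Assuming roughly 5% variation between pots, three per treatment resolve differences of about 15 mg/kg in exchangeable zinc, 35 in carbonate zinc and 60 in oxide zinc.

The halving of exchangeable zinc, from 180 to 90 mg/kg, should therefore show clearly. The other means should rise as supposed, but the carbonate gain from 300 to 345 mg/kg (15%) will be borderline, and the oxide gain from 500 to 545 mg/kg (9%) will probably lie within the scatter. Summed zinc should be unchanged after allowing for dilution by biochar.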